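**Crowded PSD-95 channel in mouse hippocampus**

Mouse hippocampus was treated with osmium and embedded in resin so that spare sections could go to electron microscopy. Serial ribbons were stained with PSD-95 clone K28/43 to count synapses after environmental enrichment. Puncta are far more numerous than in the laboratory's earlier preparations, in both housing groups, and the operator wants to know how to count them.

Such images arise because K28/43 binds densely and nonspecifically after osmium treatment, so adjusting the threshold will not give trustworthy counts.

Stain spare ribbons from these blocks with its sibling clones K28/38, K28/74, K28/86 and K28/91, titrating each alongside synapsin. Keep one whose puncta span at least two sections, adjoin synapsin and avoid nuclei, then use it for both groups.

Repeat this screen whenever processing or tissue history changes, since one clone can fail alone. In autopsy cortex, for instance, K28/43 labeling nearly disappears while K28/77, K28/74 and K28/37 work.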